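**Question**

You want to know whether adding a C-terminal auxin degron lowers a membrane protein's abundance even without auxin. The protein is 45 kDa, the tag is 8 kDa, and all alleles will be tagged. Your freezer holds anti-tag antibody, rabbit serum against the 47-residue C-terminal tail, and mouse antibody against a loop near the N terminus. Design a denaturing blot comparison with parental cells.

**Model answer**

Two chemical forms are to be compared on one scale. That works only if the detector responds to both, since a form that escapes recognition is scored as missing. In sugar analysis, an enzyme that reveals ordinary terminal galactose leaves a galactose-on-galactose cap uncut, so capped chains are falsely called negative.

The degron likewise caps the region that the rabbit serum reads. Lost binding would be mistaken for severe auxin-independent degradation, and a sound line abandoned.

Although its frequency is unknown, this failure can be total: a polyclonal against a whole tail may not bind a denatured fusion containing every native residue, perhaps because the free terminus is gone. Anti-tag antibody cannot see the parental protein, so choose the loop antibody. Run parental cells beside tagged cells with and without auxin, and require a band near 53 kDa in untreated tagged cells. Then compare it with the parental 45 kDa band, loading-normalised and within the linear range.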